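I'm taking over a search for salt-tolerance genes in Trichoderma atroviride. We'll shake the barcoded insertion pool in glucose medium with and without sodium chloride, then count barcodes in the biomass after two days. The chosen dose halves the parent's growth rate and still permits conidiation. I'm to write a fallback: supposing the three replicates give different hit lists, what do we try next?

Weak selection is the obvious worry, but a dose that halves growth is already a substantial stress. I'm more concerned that we're treating an interconnected mass as though it were a suspension of independent cells. When descendants separate and mingle, chance advantages tend to average away. When they stay attached and merge with their neighbours, those advantages may carry through to harvest.

Our hyphae do stay attached, which is probably why liquid fitness scores in this fungus can correlate at around 0.1. Unlucky germlings would look salt-sensitive, and truly sensitive mutants would be lost in the scatter. More salt wouldn't address that.

My fallback, which I'll propose as our first choice, is to grow on agar and sequence newly formed conidia, in which the nuclei are individually packaged again. That gives about 0.6 on sugars, so with salt it needs a pilot to check replicate agreement. I'll divide fresh conidia into a reference, salt plates and matched salt-free plates, allow about 84 hours at 28 °C, or longer if salt delays maturation, and mix each replicate's spores before extraction. To exclude generally poor sporulators, a hit must fall against both the reference and the salt-free plates.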